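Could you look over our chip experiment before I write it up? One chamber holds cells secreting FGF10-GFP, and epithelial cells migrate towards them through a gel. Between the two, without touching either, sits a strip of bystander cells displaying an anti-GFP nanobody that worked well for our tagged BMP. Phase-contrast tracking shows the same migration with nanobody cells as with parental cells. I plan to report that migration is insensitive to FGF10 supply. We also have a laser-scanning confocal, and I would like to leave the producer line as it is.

Reporting now would claim insensitivity to a drop in FGF10 that may never have occurred. A nanobody can capture one ligand and miss another despite a compatible tag, and phase contrast cannot reveal which has happened.

1. Image the strip by confocal. Look for GFP on nanobody cells nearest the source and its absence from parental cells. Use chips with untagged producers to assess autofluorescence. This check matters most, because the migration result means little without it.
2. If there is no capture, replace the nanobody with the ligand's receptor. Choose FGFR2b, the isoform that binds FGF10, rather than FGFR2c.
3. Express it in bystander cells that normally accumulate no ligand, together with a separately translated red membrane marker. Use a single-copy safe harbour insertion, and give the migrating cells a membrane marker in another colour. Your producers stay unchanged.
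4. Repeat the imaging and require ligand accumulation that depends on the receptor. Inspect the strip for altered growth or shape, since an intact receptor may signal or bind other FGFs in the medium.
5. Score final positions at a fixed time, after control cells have finished migrating.
6. Measure GFP within each migrating cell's outline in a z-projection, with identical settings throughout. Compare only cells that reached the normal destination in both conditions, because cells stranded farther away would take up less ligand anyway. Use a Mann–Whitney test on chip means at matched times.

Expect partial depletion. The equivalent sink for worm FGF misplaces only about half the target cells, and even those that arrive hold less ligand. I cannot promise that effect size in a chip, so rely on steps 4 and 6 to establish it. If uptake falls and migration persists, you can say that migration tolerates the measured reduction, while allowing that the remaining FGF10 may still guide it.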